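To screen cultures for antimicrobials, microbiologists use bacteria whose fluorescence changes when their membranes leak. Sour culture fluid rich in lactate can flatten the fluorescence spectrum, for unknown reasons, concealing an antimicrobial that is present.

Likewise, an enzyme assay finds too little oxidised glutathione in blood extracts washed with chloroform, probably because lingering solvent hampers the enzyme. Both failures look like missing target, although the fault lies in detection.

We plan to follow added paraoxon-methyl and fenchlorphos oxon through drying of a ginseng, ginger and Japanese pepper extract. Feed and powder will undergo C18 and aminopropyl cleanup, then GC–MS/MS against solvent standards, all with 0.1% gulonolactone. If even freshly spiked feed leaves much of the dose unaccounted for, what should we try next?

This balance also equates weak signal with absence, though a target's surroundings can hide it. Herbal constituents take the place of culture fluid and chloroform, and their effect could be misreported as pesticide breakdown.

In this preparation, these two oxons can give about half the proper response, contrary to the enhancement expected. Gulonolactone, helpful to some other analytes, may cause this together with matrix.

Before altering the extraction, spike cleaned extracts of feed and powder in triplicate, with and without protectant. Subtract unspiked responses and compare with solvent standards. Any deficit now belongs to the measurement. If one appears, try protectant-free injection or standard addition, and recalculate the balance once independent pre-extraction spikes recover at 70–120%.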